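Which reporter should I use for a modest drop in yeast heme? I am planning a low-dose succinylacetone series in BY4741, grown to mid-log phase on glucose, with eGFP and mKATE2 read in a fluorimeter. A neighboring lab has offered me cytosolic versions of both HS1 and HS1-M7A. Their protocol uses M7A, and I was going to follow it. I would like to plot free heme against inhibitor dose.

Follow their protocol and use M7A. That choice causes trouble in yeast with functional Hap1, such as W303 or a HAP1-repaired S288C strain, where free heme is so low that M7A often has no room to fall. You have BY4741, an S288C derivative whose HAP1 is partly disabled by a transposon. This is the background for which the usual advice was developed. Expect M7A to be roughly 25-60% occupied, while HS1 will be nearly saturated and could hide a modest drop.

Here is how to get your curve.

1. Note the strain and its defective HAP1 allele in your methods, and use that same stock at every dose.
2. Calibrate in BY4741 on your own fluorimeter. Measure the eGFP/mKATE2 ratio, R, in thoroughly heme-depleted cells to get R_empty. Measure it in permeabilized cells saturated with hemin to get R_full.
3. Convert each reading with occupancy = (R − R_empty)/(R_full − R_empty). Heme quenches eGFP, so the raw ratio rises as occupancy falls.
4. Since you have both plasmids, read each once in untreated cells. Check that the distance between the M7A baseline and empty is comfortably larger than the scatter among replicates. Published ranges are only planning guides. If M7A is surprisingly high, consider peroxide exposure and check catalase activity.
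5. Run the doses with independent cultures and an untreated control, harvesting all of them in log phase. A later move to another medium or growth phase calls for a fresh baseline.
6. Assay total heme separately if you also want to say that the cells contain less heme overall, because free and total heme need not track each other.

Plot percent occupancy against dose. Converting it to a concentration would add assumptions about the sensor's affinity and the oxidation state of heme. A dose-dependent fall in M7A occupancy can be read in the ordinary way, as a fall in cytosolic free heme.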